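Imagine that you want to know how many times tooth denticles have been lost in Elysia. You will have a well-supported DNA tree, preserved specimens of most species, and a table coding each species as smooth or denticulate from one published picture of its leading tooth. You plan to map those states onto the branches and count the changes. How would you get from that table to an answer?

Recheck the smooth entries across both limbs of the radula, by scanning electron microscopy, before you count anything. A false "smooth" can put a loss on your tree that never happened, however good the tree is.

Here is why I insist. In Elysia aowthai, the same individual can have smooth teeth and finely denticulate ones. The leading tooth can even look smooth while an older one has denticles, although we have very little material showing that. We don't know the cause, or whether other Elysia behave this way, so you must look in your own species.

Take an overview of each radula to locate the teeth. Compare the leading tooth with the descending series. If nothing shows, work through every clean, complete edge in view, ascending and descending, and write down your coverage. Where you find both states, illustrate them with their positions, and don't split that species on denticles alone.

Then rebuild your table. Code mixed radulae as having both states, treat smooth entries you couldn't recheck as unknown, and map that version.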